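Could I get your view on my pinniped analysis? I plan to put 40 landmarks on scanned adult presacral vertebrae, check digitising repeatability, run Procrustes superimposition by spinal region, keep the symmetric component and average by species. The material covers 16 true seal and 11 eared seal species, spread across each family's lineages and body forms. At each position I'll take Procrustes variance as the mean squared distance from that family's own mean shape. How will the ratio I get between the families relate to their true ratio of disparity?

The first thing I would check is the divisor. Mean squared distance from a family's own sample mean underestimates variance by a factor of (n − 1)/n, and your families differ in size. The factors are 15/16 for true seals and 10/11 for eared seals, so the true seal to eared seal ratio would be inflated by about 3%. Even that overstates it if your target is the living species, because you have most of them, roughly 16 of 18 and 11 of 15. Allowing for this brings the bias to around 2%, which matters only if the families are almost tied.

Relatedness is the next consideration, since a sample concentrated in one lineage would miss much of a family's variation. Your coverage of lineages and body forms largely removes that concern. An omitted species would need to be very unusual to shift the ratio substantially. Shared ancestry would matter for comparing evolutionary rates, but the similarity of close relatives is a real part of the disparity you are measuring.

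Finally, species means retain some individual variation and digitising error. Similar noise in both families pulls the ratio towards one. For illustration, noise equal to a tenth of the smaller variance would turn a true ratio of 2 into about 1.9. Serious compression would need noise approaching the differences between species, which is unlikely with repeatable landmarks on adults spanning these body forms.

Your ratio should therefore be a good estimate of the true ratio of shape disparity at each position, provided both families share each regional superimposition, as I take your plan to mean. Expect a tilt of roughly 2–3% towards the true seals from the divisor, and perhaps slight compression towards one from noise. Neither should alter a substantial difference, so I would go ahead as planned.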